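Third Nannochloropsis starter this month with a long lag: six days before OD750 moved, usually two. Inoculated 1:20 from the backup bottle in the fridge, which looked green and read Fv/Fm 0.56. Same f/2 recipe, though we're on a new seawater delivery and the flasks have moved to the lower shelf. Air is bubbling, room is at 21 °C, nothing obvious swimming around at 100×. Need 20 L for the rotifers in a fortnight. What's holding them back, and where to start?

My best bet is the fridge inoculum. Cold-stored cells can stay green and give a respectable Fv/Fm yet take days to resume dividing, and the reading says little about how many are viable or whether they can sustain electron transport in the light. In order, I'd consider:

1. The backup is ageing, especially if all three starters came from it. If your fluorometer runs rapid light curves, compare it with the starter that is now growing: much weaker electron transport would point to the backup. Either way, subculture from the growing starter, at 1:5 to 1:10.
2. The lower shelf is dimmer or cooler. Move the flasks back, aiming for about 100 µmol photons/m²/s for at least 16 hours daily.
3. The new seawater differs. Check for salinity around 25 to 35, pH near 8 and no residual chlorine. If in doubt, use artificial seawater.

To separate these, start four small flasks today at matched OD750: fridge inoculum on the old shelf, and growing inoculum on the old shelf, on the lower shelf, and on the old shelf in artificial seawater. Three or four days should show which change matters.

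Start scaling up at the same time, using the old shelf. Take your growing starters to 1 L now, 5 L around day four and 20 L around day eight, leaving six days to thicken. If they stall by day four, order a live starter and some Nannochloropsis paste to cover the rotifers. In future, keep the backup in dim light at 15 to 20 °C and transfer it monthly.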